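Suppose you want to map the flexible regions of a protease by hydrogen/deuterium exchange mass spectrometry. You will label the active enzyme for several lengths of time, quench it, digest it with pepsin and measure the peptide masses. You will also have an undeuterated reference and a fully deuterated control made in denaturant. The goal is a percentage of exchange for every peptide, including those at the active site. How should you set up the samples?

A peptide can be corrected for back-exchange against the control only if it appears in that control. Its fractional uptake is (m − m0)/(mFD − m0), where m is its labeled mass, m0 its undeuterated mass and mFD its fully deuterated mass.

Now, making the control can itself remove peptides. Human prolyl oligopeptidase, held in 6 M guanidine near neutral pH, loses specific peptides containing proline and alanine. It cuts after those residues, so it may be cleaving itself, although aggregation or altered pepsin digestion could also be responsible. The loss has been reported only in passing, and we don't know its size or whether other proteases and denaturants share it. So check every active protease.

First, prepare two tubes, one with an active-site inhibitor and one with the same amount of its solvent. Try adding the inhibitor before the denaturant. Neither the dose needed nor how much it rescues is established, so let peptide recovery guide you.

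Second, incubate both with reductant at your samples' deuterium fraction. Three hours at 25 °C in 6 M deuterated guanidine, pD 7.4, is workable.

Third, quench and analyze them like the samples, for example at pD 2.5 with final concentrations of 2 M guanidine and 20 mM DTT.

Fourth, compare each with the undeuterated reference, and note whether missing peptides contain your enzyme's target residues.

Why keep the uninhibited tube? When prolyl oligopeptidase is labeled with a covalent inhibitor bound, its catalytic serine peptide goes undetected, and the same may happen in your control.

If the uninhibited tube loses nothing, use it. Otherwise, take restored peptides from the inhibited tube, and the catalytic peptide from the uninhibited tube if it survives. For anything absent from both, examine your inhibition and preparation, and report uncorrected uptake, which still lets you compare states.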